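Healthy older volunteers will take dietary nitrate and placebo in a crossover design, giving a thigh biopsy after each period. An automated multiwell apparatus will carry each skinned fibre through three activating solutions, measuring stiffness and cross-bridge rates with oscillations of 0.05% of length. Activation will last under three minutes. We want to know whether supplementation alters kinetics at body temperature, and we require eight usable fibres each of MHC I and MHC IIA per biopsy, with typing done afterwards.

The conventional plan would cool the wells or mount several times as many fibres, expecting most fast fibres to fail at 37°C. That expectation is borrowed from other protocols and can overstate losses tenfold, probably because damage depends heavily on end attachment and movement. Cooling may also alter the effect we want to measure.

We will therefore fix both fibre ends with glutaraldehyde and clip the fixed regions. The apparatus will run one maximal activation at 15°C, pause after relaxation for sarcomere length to be reset to 2.65 µm, and warm to 37°C over 1–2 minutes. Any automatic release-and-restretch routine will be disabled. Fibres with poor fits or more than 10% tension loss will be excluded.

We anticipate losing about 5% of each type and will budget for 12%. With MHC I making up about 35%, each biopsy requires 8/(0.88 × 0.35), or 26 fibres.

Since these rates reflect a single experienced laboratory, we will audit the first biopsies by fibre type. Clearly higher losses will trigger checks of fixation and handling before any temperature change.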